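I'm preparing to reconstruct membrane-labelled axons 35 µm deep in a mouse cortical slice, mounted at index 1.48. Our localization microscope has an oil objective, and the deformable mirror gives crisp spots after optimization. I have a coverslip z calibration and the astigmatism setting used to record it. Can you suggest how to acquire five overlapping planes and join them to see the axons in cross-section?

Use stronger astigmatism than at the coverslip. Higher-order spherical aberration remains after correction and weakens ellipticity, so your saved setting would compress z. Recalibration cannot recover that sensitivity.

Simulate the point spread function at each plane's depth with your NA and refractive indices, refocusing and removing only the modes your mirror corrects. Fit simulated spots at several astigmatism amplitudes, and choose the one reproducing your coverslip curve of width difference against z. Apply it after optimization. Correct drift and focal shift, merge, and check that axons look hollow and continuous.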